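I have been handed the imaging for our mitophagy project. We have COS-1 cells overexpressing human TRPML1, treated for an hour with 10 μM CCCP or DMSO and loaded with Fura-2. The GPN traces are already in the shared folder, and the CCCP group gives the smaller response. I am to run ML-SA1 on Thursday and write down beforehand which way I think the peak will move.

My instinct says down, but GPN tells me roughly what is stored, and the agonist peak reflects how quickly it leaves. That rate goes as channel number × open probability × driving force. CCCP generates ROS, which keep TRPML1 more active. If opening tripled while driving force halved, release would still be 1.5 times as fast. Extra channels need not make the store limiting, so I am writing down "up."

I need a nonsaturating ML-SA1 dose, fresh sister coverslips for each probe, and Ca²⁺-free buffer with 1 mM EGTA. I will express each baseline-subtracted CCCP peak relative to DMSO. GPN below one and ML-SA1 above one would suggest tonic activity with partial drainage. If both fall, heavy depletion might be masking sensitization.

The drainage would remain an inference, especially as GPN can release ER Ca²⁺. I will therefore request whole-endolysosome recordings, looking for increased basal current that largely disappears with 5 mM N-acetylcysteine or with oxidant-insensitive zebrafish TRPML1.1. I will also check lysosomal pH and acute CCCP addition.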